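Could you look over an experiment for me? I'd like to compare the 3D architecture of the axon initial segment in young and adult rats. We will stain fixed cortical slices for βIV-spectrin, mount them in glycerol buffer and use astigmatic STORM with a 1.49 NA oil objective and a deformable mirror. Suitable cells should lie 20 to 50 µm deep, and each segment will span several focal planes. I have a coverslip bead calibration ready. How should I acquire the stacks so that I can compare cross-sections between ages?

Keep the mirror correction, and add more astigmatism the deeper you image. In these slices, the coverslip setting loses z encoding at tens of micrometres, despite correction and the close index match, so your planes would not stitch. Recalibration cannot bring back that sensitivity.

Simulate the point spread function at each imaging depth for your optics and buffer. Pick the amplitude that keeps the curve of x width minus y width against z unchanged from the coverslip. Acquire both age groups with those amplitudes, then merge the planes and measure cross-sections.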